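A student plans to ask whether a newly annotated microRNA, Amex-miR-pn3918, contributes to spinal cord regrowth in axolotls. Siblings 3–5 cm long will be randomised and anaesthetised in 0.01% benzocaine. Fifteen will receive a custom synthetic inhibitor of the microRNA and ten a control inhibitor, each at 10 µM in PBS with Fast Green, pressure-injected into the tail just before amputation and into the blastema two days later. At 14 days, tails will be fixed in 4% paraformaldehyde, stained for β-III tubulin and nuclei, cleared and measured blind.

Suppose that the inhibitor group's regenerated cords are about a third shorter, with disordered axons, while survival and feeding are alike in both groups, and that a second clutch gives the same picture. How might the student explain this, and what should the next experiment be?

Let's start with what we have: shorter cords and disordered axons in two clutches, in animals that feed and survive normally. The controls had the same anaesthetic, injections and dye, so something about the inhibitor's sequence matters.

Could it be blocking other microRNAs that change during regeneration? These inhibitors work by base pairing, so we would need an unintended microRNA that is closely related, mostly captured at this dose and itself needed for regrowth. We can search the axolotl small RNA sequences for shared seeds and long matches, but nothing here suggests such a relative. Other microRNAs might also shift because regeneration has changed, which would be a consequence of hitting our target. Misattribution is therefore possible, but less likely than the intended effect.

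We should also ask where the inhibitor acts. We injected the tail and blastema, and the cord grows together with its surroundings. Measuring cord length against regenerate length in our existing images will show whether the cord is disproportionately affected, although either outcome would still mean a contribution to regrowth.

Our best explanation is that Amex-miR-pn3918 supports cord regrowth and axon organisation, probably by repressing transcripts that hinder ependymal progenitor expansion or axon guidance. Next, we should test specificity by comparing the original inhibitor, a mismatched version and an independent knockdown, such as a morpholino blocking precursor processing. We would expect both knockdowns to give the defect and raise predicted target transcripts at three to seven days. In situ hybridisation and EdU with Sox2 staining would then show where the microRNA acts and whether progenitor division falls.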